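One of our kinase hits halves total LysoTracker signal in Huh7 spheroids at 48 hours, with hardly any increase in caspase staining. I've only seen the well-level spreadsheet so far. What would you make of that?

My first bet is that the spheroids are smaller. Total LysoTracker signal depends on how much tissue there is, and a kinase inhibitor that slows proliferation could halve it without any apoptosis. A spheroid only needs to be about 20% narrower than its control to have half the volume, or 30% narrower to have half the projected area. If your dye is Deep Red, it labels the living outer layers, so its total tends to follow ATP and can fall at lower doses than those that activate caspases. Other variants may behave differently.

Open the images for the hit and a few vehicle wells, and compare brightfield area and background-subtracted mean intensity in the outer 30 to 50 µm, where staining and detection are most reliable. Check that the spheroids are intact, in focus and properly masked while you're there. If they're smaller but equally bright or slightly brighter, you probably have a growth inhibitor, which an EdU pulse would confirm. Plotting total signal against area for the whole plate will show whether this hit differs from other small spheroids.

If the cells really are dimmer, I'd next suspect the compound's chemistry. Many kinase inhibitors are lipophilic weak bases that accumulate in lysosomes and reduce LysoTracker retention regardless of their target. Treat a Huh7 monolayer for one to two hours across a dose range, with 100 nM bafilomycin A1 as a positive control, then stain with 50 nM LysoTracker for 30 minutes. A rapid drop suggests lysosomal accumulation or a direct effect on acidification.

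Dimming that takes a day or two is more interesting, since it could mean fewer viable cells or fewer lysosomes. LAMP1 staining helps here, as it should fall if lysosomes are lost and persist if they're merely less acidic. Before crediting the kinase, I'd want the same result from a structurally unrelated inhibitor or a knockdown. If only spheroids dim and they look more compact, try longer staining to test for poor penetration.

The flat caspase signal argues against much apoptosis at 48 hours, provided a positive control lit up. Include one in the repeat, along with a membrane-impermeant DNA dye to catch other forms of death, and image before dosing so you can distinguish arrest from shrinkage. Finish with ATP in the same wells. A matching drop supports less viable tissue, while preserved ATP points to a lysosomal or staining effect.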